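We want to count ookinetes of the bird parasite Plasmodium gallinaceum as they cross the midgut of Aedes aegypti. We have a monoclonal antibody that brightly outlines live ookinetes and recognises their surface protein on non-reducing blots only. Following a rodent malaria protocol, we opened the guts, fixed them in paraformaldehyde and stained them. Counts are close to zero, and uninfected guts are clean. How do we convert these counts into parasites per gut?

Binding only on non-reducing blots suggests an epitope that depends on protein folding, which fixation might alter. The anti-Pfs25 antibody 32F71 apparently misses paraformaldehyde-fixed P. falciparum ookinetes, possibly for that reason. Your antibody needs its own test.

A parasite is counted only if it is present and still stains. With N parasites, detection probability p and B false objects, the expected count is C = pN + B. Uninfected guts have N = 0, so they measure B and reveal nothing about p. If p is near zero, full and empty guts give the same count.

To learn about p, split a known infected batch. Stain one part unfixed and the other after your fixation, with uninfected controls for both. For equal amounts of material, (C fixed − B fixed)/(C unfixed − B unfixed) estimates the fraction of detection retained.

If that fraction is near zero, no correction can rescue the counts. Locate ookinetes in complete Giemsa-stained serial sections, counting each once, or validate another stain. Confirm infection by counting mature oocysts in cagemates.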